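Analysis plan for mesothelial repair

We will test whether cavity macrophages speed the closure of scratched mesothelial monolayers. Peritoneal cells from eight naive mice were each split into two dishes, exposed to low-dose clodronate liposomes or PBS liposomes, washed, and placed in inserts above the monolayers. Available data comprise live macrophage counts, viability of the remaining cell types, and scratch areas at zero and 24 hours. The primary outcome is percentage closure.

The standard analysis credits the difference between treatments to cavity macrophages, which is unsafe after intraperitoneal injection because even small doses also destroy Kupffer cells. Here, exposure occurred entirely in dishes, with no route to other organs, so the standard analysis stands. We will verify macrophage loss and survival of the other cells, then calculate closure as 100 × (initial area − final area) / initial area. We will compare treatments by a t test paired by donor and report the mean difference with its 95% confidence interval.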